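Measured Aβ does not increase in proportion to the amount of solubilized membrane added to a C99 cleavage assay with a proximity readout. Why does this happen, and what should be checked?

Most often, adding solubilized membrane also adds detergent and lipid, and γ-secretase is sensitive to both. CHAPSO supports activity at around 0.25% but inhibits at the 1% typically used for extraction. Dilute the extract in its own buffer and add a constant volume, keeping final CHAPSO near 0.25% and phosphatidylcholine near 0.1%.

Next, suspect the readout. Excess Aβ can saturate or hook the assay, while extract can quench the signal or sequester peptide. The quickest check is to read finished reactions at 2-, 5-, 10- and 20-fold dilutions, converting counts to concentrations with a standard curve. If proportionality returns, detection was responsible, and you should dilute routinely. To confirm interference, spike known Aβ into inhibited reactions at each membrane level and look for recovery below about 80%. If standards dilute proportionally but reactions never do, Aβ aggregates may be bridging the beads. Frozen C99 may worsen this, so repeat with freshly purified substrate and read promptly.

If detection is sound, sample at 30, 60 and 120 minutes. Early flattening at high input suggests depletion of usable C99 or degradation of Aβ. Shorten the incubation, keep conversion below 10%, and include EDTA and a pepstatin-free protease inhibitor cocktail.

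Subtract a matched control containing 10 µM L-685,458 at every membrane level, since extracts bring their own background. Then work in the middle of the linear range of a twofold extract series. If that range is too narrow, wash the membranes with sodium carbonate before solubilizing, or affinity-enrich the enzyme.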